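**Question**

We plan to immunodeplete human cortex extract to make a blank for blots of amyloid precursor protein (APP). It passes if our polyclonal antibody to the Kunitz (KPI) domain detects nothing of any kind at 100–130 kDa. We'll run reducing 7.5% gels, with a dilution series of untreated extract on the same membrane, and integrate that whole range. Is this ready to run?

**Best answer**

A failed transfer could fake a clean lane, but your dilution series would expose that.

Integrating a range does merge related molecules, which misleads whenever the total is attributed to just one. In cortex, anti-KPI can pick up an unidentified band near 100 kDa, as well as full-length APP within the upper band, so the sum overstates secreted APP.

Those proteins may well be in your extract. However, your criterion is that nothing reactive remains. A leftover band fails the blank whatever its identity, and extra species cannot make a dirty lane look empty.

Go ahead and integrate the full 100–130 kDa range. Accept the blank if it is indistinguishable from background, and quote the faintest detectable dilution as your limit. If signal remains, deplete again.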